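You might think the label had failed. You mark brain cells in a young minipig, reopen the skull months later, and cannot find the outer sites. But the skull has remodelled, and those sites now lie under bone. Your window frames different tissue. Whenever a window moves, we risk blaming the subject for the change in view.

Now let us go to sea.

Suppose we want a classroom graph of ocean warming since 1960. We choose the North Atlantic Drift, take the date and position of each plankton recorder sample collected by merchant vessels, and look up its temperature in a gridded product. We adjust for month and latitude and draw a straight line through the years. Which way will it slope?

Again we are looking through an opening that we do not hold in place, so new scenery can masquerade as change. The shipping routes are our hole in the skull, and the province is the brain. The pig cannot tell us the direction, but for the Drift we know it: expect a downward slope, although the province warms by about 0.01–0.02°C a year. Routes moving into colder water are probably responsible. Our class would conclude that the region is cooling.

So the bias can outweigh the whole signal, even with our adjustments. A surgeon can widen the hole, and we can use the full grid. Fit the same month, latitude and year model to the sampled cells and to every cell and month. Compare the slopes with their intervals, and label only the full-grid line as regional warming.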